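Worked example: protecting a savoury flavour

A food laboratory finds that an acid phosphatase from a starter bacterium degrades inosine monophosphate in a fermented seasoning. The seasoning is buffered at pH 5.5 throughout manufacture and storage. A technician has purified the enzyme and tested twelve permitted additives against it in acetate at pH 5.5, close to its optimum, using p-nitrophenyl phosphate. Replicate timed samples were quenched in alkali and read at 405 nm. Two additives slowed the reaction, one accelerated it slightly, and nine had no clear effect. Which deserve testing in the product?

Rank the additives by the activity remaining at pH 5.5, using the measurements already made. Subtract the matching enzyme-free blank from each reading, take the slope over the linear part of the time course, and divide it by the slope of the vehicle control. A ratio of 0.4, for instance, means 60% inhibition. Advance the two inhibitors if their effects repeat and exceed the scatter among controls.

Screening only at the acidic optimum can mislead when inhibitors are wanted for other conditions, or for conditions not yet chosen. A compound that is inactive or stimulatory in acid may inhibit near pH 8, and such searches need both conditions. This seasoning, however, stays at pH 5.5 from manufacture onwards. An additive that worked only in alkali would protect none of its flavour, so the single assay condition is sufficient and the other ten can be set aside.

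Next, run a dose series of the two candidates within their permitted levels. Because the screening substrate is artificial, finish by measuring inosine monophosphate loss in the seasoning itself.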